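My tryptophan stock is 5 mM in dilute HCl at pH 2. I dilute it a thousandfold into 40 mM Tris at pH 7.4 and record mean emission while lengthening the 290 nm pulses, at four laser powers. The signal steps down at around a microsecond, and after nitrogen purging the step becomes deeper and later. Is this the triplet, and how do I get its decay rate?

That is the expected triplet behavior, and the ordinary analysis applies. Tryptophan measured in unbuffered acid develops a microsecond rise, attributed to slow protonation changes, which offsets the triplet step. Only your stock is acidic, however. The solution in the beam is neutral and contains 40 mM Tris, so you need no extra term or new preparation.

Normalize the curves to their shortest pulses, then fit all four powers together using a pulse-averaged model. Include the triplet, a radical relaxing over roughly 60–100 µs, and one slower dark state. Give the triplet a relaxation rate of b + kt and an amplitude of b/(b + kt). Below saturation, make the build-up rate b proportional to power, and share one decay rate kt across the curves for each gas.

Expect kt around 0.74 µs⁻¹ in air and 0.09 µs⁻¹ after thorough purging. Oxygen quenches the triplet, so removing it lets more molecules accumulate there and slows the relaxation, just as you describe.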